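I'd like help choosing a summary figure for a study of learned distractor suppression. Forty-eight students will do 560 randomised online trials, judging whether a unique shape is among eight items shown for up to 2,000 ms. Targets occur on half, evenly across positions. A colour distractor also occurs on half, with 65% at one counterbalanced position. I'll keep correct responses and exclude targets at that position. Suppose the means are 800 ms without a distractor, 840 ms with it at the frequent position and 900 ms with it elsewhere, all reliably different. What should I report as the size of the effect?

A participant meets a distractor about every second trial, usually in the same place, so both accumulated learning and the preceding display could influence attention. A frequent-position distractor follows one at the same position on about 32.5% of occasions, against 2.5% for a rare-position distractor. With that 30-point gap, immediate priming would need to save 200 ms per repetition to explain the whole 60 ms advantage. A more plausible saving, roughly 20 to 40 ms, contributes only 6 to 12 ms. Reanalysis without location repeats should leave most of the effect.

The participant also takes longer, usually, to decide that a target is absent. Excluding targets at the frequent position sensibly removes the cost of finding a target in a suppressed place, but it slightly changes the response mix. Assuming that target and distractor never coincide, about 46% of retained rare-position trials contain targets, against 50% of frequent-position trials. Even a 150 ms difference between present and absent responses would add only about 6 ms, and weighting the two equally removes it.

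The effect to report is the 60 ms advantage for the frequent position over the other positions (900 minus 840), with its within-participant confidence interval. The three means should accompany it, showing that distractor cost falls from 100 ms to 40 ms, a 60% reduction. This supports substantial but incomplete learned suppression.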